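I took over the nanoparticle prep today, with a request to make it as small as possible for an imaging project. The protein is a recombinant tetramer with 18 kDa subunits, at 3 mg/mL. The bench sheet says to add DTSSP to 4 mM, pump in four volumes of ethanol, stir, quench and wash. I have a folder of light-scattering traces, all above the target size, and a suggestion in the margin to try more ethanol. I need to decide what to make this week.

What catches my attention is that DTSSP is already reacting while the particles assemble. Its excess per subunit is 4 mM × 18 kDa ÷ 3 mg/mL, or 24-fold. I might hope that would freeze them early, but it can push diameter upward with dose. Bridging between crowded clusters would explain this, although that mechanism is untested. Timing therefore comes first, and I expect less from the ethanol ratio.

I'll desolvate 1 mL with no crosslinker, keeping the 4:1 ratio, and collect at 15,000 × g for 15 minutes. Once I have sonicated the pellet into 1 mL of PBS, it gets 5 mM DTSSP for an hour at 4 °C, followed by 30 mM Tris, pH 7.4, for 15 minutes. Then I'll pellet and redisperse it.

I can't assume every tetramer behaves alike, so I need replicates of both recipes, sized in one buffer. I'll also track recovery, because the cores could dissolve before I fix them. One higher and one lower ethanol ratio can wait until afterward.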